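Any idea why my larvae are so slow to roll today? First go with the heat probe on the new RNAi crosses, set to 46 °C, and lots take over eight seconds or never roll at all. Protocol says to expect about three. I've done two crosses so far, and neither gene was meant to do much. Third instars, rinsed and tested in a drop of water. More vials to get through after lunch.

With two unrelated crosses both slow on a first go, my best bet is that the larvae aren't getting the full 46 °C, most likely because the drop of water is cooling the tip. Before using up more vials, test about 15 control larvae (ideally the driver crossed to the RNAi background strain) in a drop as before, and 15 that are only just moist.

These are the causes I'd consider, in order:

- Too much water draws heat from the probe. If the moist larvae roll in about three seconds, that's your answer. Blot after rinsing and leave just a thin film so they crawl freely.
- The tip may be cooler than the display says, and a couple of degrees changes latency a lot. If both groups are slow, check it with a fine thermocouple, wipe off any residue, and let it recover between animals.
- Contact may be uneven. Hold the tip gently against the side at about segments A4 to A6 and follow the larva as it moves. Having someone who knows the assay try a few is the fastest check.
- Stage or handling may be off. Use similarly sized wandering third instars from uncrowded vials, skip any about to pupariate, rinse in room-temperature water, and test each only once.
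- The driver or shared background may be slow. If wild type rolls promptly but the driver control doesn't, judge the knockdowns against that control rather than the protocol's figure.

Once controls are back near three seconds, carry on with the other vials, mixing in controls through the afternoon and scoring blind if you can. Use a ten-second cutoff and record nonrollers rather than dropping them. Redo this morning's crosses with fresh larvae, and only treat them as possible hits if they stay slow beside normal controls. If you can't get controls working today, flip the parents so you have more larvae coming while you sort out the probe.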